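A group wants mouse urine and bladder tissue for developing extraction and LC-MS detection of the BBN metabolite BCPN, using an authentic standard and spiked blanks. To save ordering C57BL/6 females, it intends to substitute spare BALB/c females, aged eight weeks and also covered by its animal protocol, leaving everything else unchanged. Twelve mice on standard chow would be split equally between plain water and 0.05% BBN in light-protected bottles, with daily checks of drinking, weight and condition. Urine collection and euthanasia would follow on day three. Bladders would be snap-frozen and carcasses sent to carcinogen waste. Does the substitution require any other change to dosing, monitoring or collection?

The mice here serve as a source of urine and bladder containing metabolically formed BCPN, together with matching blank material. Strains can differ in susceptibility to BBN-induced tumors, but tumors take months to develop, and this collection ends on day three.

Imagine that the treated samples give the expected peak. Could something peculiar to BALB/c produce it without BCPN? An endogenous compound might interfere, but it should also appear in the six plain-water animals, which share strain, sex, age and chow. The authentic standard supplies retention time and fragmentation for comparison. Residual urine could contribute to the bladder signal, though that is equally true in C57BL/6 and does not arise from the substitution.

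What if there were no peak? Poor extraction or ion suppression would be revealed by the spiked blanks. Light-driven breakdown of BBN is addressed by the protected bottles, and a strain-specific reluctance to drink would show in the daily drinking and weight checks.

That leaves metabolism. Might BALB/c females simply fail to make enough BCPN? It forms by oxidation of BBN's alcohol group through ordinary alcohol and aldehyde dehydrogenase activity, and it is a major urinary metabolite. The amount could vary with strain, but there is no good reason to expect the pathway to be absent. Formation and excretion are prompt, so continuous exposure at 0.05% should give ample urinary material for LC-MS by day three. A moderate concentration difference would matter when comparing exposure between strains, whereas developing an extraction and detection method does not depend on matching C57BL/6 levels.

Nor is there an evident welfare or handling gap. This is a conventional concentration given briefly to young adults, daily condition checks would catch unexpected intolerance, and the protocol covers these animals. Their sex is unchanged, and urine collection, freezing and carcinogen disposal work the same way in either strain.

The group can use the spare BALB/c females with dosing, monitoring and collection exactly as planned.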